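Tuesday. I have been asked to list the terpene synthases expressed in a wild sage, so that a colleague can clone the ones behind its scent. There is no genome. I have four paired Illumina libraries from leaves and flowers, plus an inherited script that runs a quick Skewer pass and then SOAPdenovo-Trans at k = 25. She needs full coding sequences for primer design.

Her primers require intact reading frames, so the script's pairing worries me. Minimal trimming would be fine, even slightly helpful, ahead of Trinity or Trans-ABySS. Ahead of this assembler at 25, it could lose half the recoverable genes and leave far fewer complete frames. I might mistake a broken synthase for an absent one.

If I keep SOAPdenovo-Trans, I need Rcorrector first, then Trimmomatic: clip adapters, SLIDINGWINDOW:4:15, MINLEN:30. I must not back off when up to a quarter of the reads vanish.

Should I just switch to Trinity? It is the sensible default, but on stringently cleaned reads SOAPdenovo-Trans can do as well or better at k = 21 or with several k-mers. I will run all three, remembering that combining k-mers can hurt accuracy, which matters for cloning.

Q15 is not a proven optimum, so I will also give the winner lightly trimmed reads and compare BUSCO, complete frames and mapping rates. After checking pooled against merged libraries, I can search for synthases.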